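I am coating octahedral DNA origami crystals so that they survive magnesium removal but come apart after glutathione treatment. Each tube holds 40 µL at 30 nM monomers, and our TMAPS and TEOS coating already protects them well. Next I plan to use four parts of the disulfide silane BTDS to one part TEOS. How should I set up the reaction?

Blending in mostly BTDS seems sufficient, but even minority TEOS can make the coating resist glutathione, probably by building its permanent network first. Replace TEOS entirely, and give the slower BTDS a generous dose. After TMAPS priming at 4°C, add about 1.9 µL of undiluted BTDS per tube, warm stepwise to room temperature over eight hours, and shake overnight. Increase dose and time if protection is weak. Support for this is limited and varies between labs, so verify that your crystals disassemble in magnesium-free buffer only after reduction.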